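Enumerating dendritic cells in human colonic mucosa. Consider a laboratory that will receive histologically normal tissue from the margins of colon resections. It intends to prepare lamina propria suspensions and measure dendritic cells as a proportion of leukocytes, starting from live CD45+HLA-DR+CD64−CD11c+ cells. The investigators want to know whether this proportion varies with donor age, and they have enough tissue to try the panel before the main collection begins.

A gate defined by a missing macrophage marker can still contain macrophages. In healthy mouse colon, the CD64−CD24+CD103−CD11b+ dendritic cell gate includes two CD14+ subsets. The CD26+ subset behaves as dendritic cells, whereas the CD26− subset behaves as macrophages despite lacking CD64, F4/80 and CD88. Excluding CD64 alone overcounts dendritic cells there, and excluding CD14 undercounts them.

Whether human colon shares this pattern is not established, so it must be checked directly. Stain a few specimens for CD14 and CD26 together, with a CD26 isotype control, and keep CD14 out of the dump channel. Inspect the CD64− gate before any CD14 exclusion, using conventional macrophages to confirm that CD14 staining works. Compare matching colon regions between donors.

Mouse identities should not be transferred on markers alone. Vacuolation, uptake of apoptotic cells and T cell responses are worth examining in any sorted human subsets.

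If macrophages stain well and the gate holds negligible CD14+ cells, retain it. Otherwise, count CD14−CD26+, CD14+CD26+ and CD14+CD26− cells separately for each donor, and report them by phenotype until their function is confirmed.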